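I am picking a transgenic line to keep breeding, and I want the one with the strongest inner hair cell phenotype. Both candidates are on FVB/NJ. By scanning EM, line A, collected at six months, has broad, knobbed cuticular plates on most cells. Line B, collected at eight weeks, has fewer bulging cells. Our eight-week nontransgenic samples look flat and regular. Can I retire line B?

Keep both lines until you have compared them at one age, alongside nontransgenic littermates at the same cochlear position. Even with good hearing, ordinary FVB/NJ mice can develop enlarged, knobbed plates by roughly four months, so line A may simply be older. That observation rests on a single colony, and your littermates will test it.

Because surface views can confuse aging with swelling, cut radial sections for transmission EM. A continuous, evenly dense plate supports normal aging, whereas a broken or sideways-displaced one indicates disease. Choose the line with more confirmed pathology.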